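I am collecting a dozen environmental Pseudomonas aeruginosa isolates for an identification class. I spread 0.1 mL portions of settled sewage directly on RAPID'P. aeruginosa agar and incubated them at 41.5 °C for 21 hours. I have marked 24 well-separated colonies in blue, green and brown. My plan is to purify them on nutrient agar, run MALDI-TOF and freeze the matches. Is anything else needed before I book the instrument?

Go ahead and book it. An extra selective restreak is useful when colonies come from filter membranes, because some organisms grow there but cannot grow on the agar beneath. With effluent membranes, that cheaply removes about a quarter of the picks while sparing nearly all P. aeruginosa. Your colonies came from spread plates, so they have already grown in direct contact with this agar.

1. Pick all 24, including the brown ones. In effluent, true colonies are usually brown-tinged, and purely blue or green ones are often other species.
2. Streak each on nutrient agar and incubate overnight under your usual conditions.
3. Check purity, and subculture any mixed growth from a single colony.
4. Identify fresh growth by MALDI-TOF, repeating any result below your species-level threshold. Selective growth alone does not establish identity.
5. Freeze the confirmed isolates by your standard procedure, recording their source and original colour.

If fewer than twelve match, use your observed yield to decide how many more to pick. Handle the sewage and cultures under your normal containment level 2 rules.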